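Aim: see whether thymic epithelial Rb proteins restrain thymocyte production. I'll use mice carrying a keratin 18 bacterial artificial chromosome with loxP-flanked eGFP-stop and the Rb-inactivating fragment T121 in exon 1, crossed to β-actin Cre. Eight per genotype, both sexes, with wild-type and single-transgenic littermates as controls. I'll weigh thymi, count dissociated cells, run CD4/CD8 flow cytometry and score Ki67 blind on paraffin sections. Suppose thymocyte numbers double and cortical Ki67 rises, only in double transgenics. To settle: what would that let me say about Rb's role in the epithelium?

I'll start as a cortical epithelial cell. Cre removed my stop cassette early in development, so whenever I transcribe keratin 18, I make T121. It binds Rb, p107 and p130, releasing E2F and pushing me to divide. Some of my daughters may die, but survivors can offer more space, Notch ligand and IL-7. Since these niches limit thymus size, doubled thymocyte numbers would be a natural consequence.

Now I'm a neighbouring thymocyte. My cassette has recombined too, because β-actin Cre acts everywhere, so could I be dividing because of my own T121? That would require appreciable keratin 18 promoter activity in a lymphoid cell, which is unlikely with the native regulatory sequences of a BAC. Checking eGFP in thymocytes from Cre-negative transgenics would reveal such leakage. I also receive blood-borne signals, and keratin 18 is active in liver, gut and endocrine epithelia. A major fall in sex steroids could enlarge the thymus this much, but T121 acting in the cells touching me is the more direct explanation, particularly if the mice are healthy and their reproductive organs look normal.

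At harvest, prompt fixation preserves my Ki67, and I am released readily into suspension while most epithelial cells stay behind. Thymocytes also vastly outnumber epithelial cells in the cortex. Both the count and the Ki67 score therefore mainly describe thymocytes, which suits a question about their production but doesn't establish epithelial proliferation.

I could say that inactivating the Rb family in keratin 18-expressing cells increases thymocyte number and proliferation, most likely because these proteins normally restrain the thymic epithelial niche. I couldn't single out Rb itself, or distinguish more epithelium from more supportive epithelium. Keratin/Ki67 co-staining and epithelial counts would address the latter, while Foxn1-Cre or grafting thymic stroma into wild-type hosts would confirm that the effect originates in the thymus.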